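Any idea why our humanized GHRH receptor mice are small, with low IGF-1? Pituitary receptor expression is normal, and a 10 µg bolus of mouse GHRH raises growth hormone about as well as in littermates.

My best bet is that mouse GHRH is a weak agonist at the human receptor, and your bolus is hiding it. Mouse and human GHRH differ considerably, and 10 µg is roughly 400 µg/kg, far above what should be needed for a maximal response. It shows that the pituitary can release GH, but the animals' own small GHRH pulses may still be too weak to sustain normal growth.

Repeat the challenge with vehicle and about 0.01, 0.1, 1 and 10 µg, comparing mouse and human GHRH in both genotypes. Sample at baseline, 5 and 15 minutes, keeping sex, route, time of day and any anesthesia consistent. A rightward shift for mouse GHRH in the knock-ins, with preserved sensitivity to human GHRH, would confirm the mismatch. Dispersed pituitary cells give a cleaner answer with fewer mice: measure cAMP or GH release from 1 pM to 1 µM. Use low-binding tubes and 0.1% BSA, since peptide loss at low concentrations can mimic poor potency.

If both peptides are less potent, suspect poor surface delivery or coupling of the human receptor, which total expression would miss. Binding measurements and a forskolin control will help locate the defect, and the construct may need redesigning.

If both curves are normal, measure spontaneous GH in tiny tail-tip samples every ten minutes for six hours in well-handled mice, as single values tell you little. Weak pulses would point toward hypothalamic drive, whereas normal or high GH with low IGF-1 suggests undernutrition or hepatic GH resistance. Collect pituitaries for GH content at the end, although your normal bolus response argues against severe hypoplasia.

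For a confirmed mismatch, try rescuing growth from weaning with human GHRH or a longer-acting analog, following body length and IGF-1. Humanizing the ligand is the permanent solution. You can also keep using the line to test human receptor agonists, as long as you treat it as partly GH deficient and include vehicle-treated knock-ins.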